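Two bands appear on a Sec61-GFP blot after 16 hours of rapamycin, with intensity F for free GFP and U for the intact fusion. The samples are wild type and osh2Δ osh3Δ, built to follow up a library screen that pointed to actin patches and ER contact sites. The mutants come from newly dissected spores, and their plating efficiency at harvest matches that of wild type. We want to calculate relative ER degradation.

Each cleaved fusion leaves one protease-resistant GFP, so F + U represents total reporter and F/(F + U) estimates the processed share. This reflects ER-phagy provided that cells remain alive to deliver the reporter. That condition fails when a probably suppressed library strain gives way to a fresh knockout that dies overnight, as with end3Δ. Here, newly made mutants plate normally at harvest, so the condition holds. We therefore retain the overnight samples and divide the mutant's F/(F + U) by the wild-type value. A result below one indicates reduced degradation.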